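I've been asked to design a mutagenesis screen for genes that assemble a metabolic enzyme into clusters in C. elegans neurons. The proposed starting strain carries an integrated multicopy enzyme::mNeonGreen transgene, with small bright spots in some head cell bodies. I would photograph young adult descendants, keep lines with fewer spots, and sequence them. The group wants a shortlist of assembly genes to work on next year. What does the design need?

The natural first move is to fix a scoring threshold and start mutagenising. But every hit would depend on those spots reflecting the enzyme, and mNeonGreen alone forms foci in some of these cell bodies. I could spend a year finding genes that affect the tag.

A single-copy reporter wouldn't solve this, since the foci become weaker but remain. I can't count on moving the tag to the other end either, as they need no partner.

My priority is to rebuild the reporter with monomeric EYFP at similar expression. By itself it stays diffuse even when overexpressed. I'll check the sequence for A206K. If it doesn't suit our optics, I'll try another monomeric GFP derivative and test that alone. I won't use mCherry, which aggregates in vivo. The contrast between the tags isn't established for fusions, so I need to see what ours does.

Meanwhile I'll image free mNeonGreen, matching promoter, expression, neurons and age. I need many cells, because only some have foci. Lookalike spots would make our clusters suspect, though not necessarily false. A diffuse control wouldn't excuse me from rebuilding.

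Bleaching offers a partial check. Overexpressed mNeonGreen foci regain only about 30% within 45 seconds, whereas diffuse signal recovers readily. Ready recovery would set our clusters apart from them. Poor recovery would leave the question open, since vesicles and real stable structures behave that way too.

If the clusters persist with mEYFP, they don't depend on mNeonGreen. If they disappear, they may be artefacts or real acidic compartments where EYFP is quenched, and I'll stain the untagged enzyme with an antibody to find out which.

For now I'll list the clusters as possible tag artefacts. The screen starts only once mEYFP or staining confirms them, and I'll use the mEYFP strain if it shows them.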